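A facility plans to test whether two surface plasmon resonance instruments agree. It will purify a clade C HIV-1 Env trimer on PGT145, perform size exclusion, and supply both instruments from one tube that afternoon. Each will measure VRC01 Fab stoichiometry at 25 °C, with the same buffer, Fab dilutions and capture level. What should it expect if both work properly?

Model answer: Errors in Fab concentration are a common concern, but shared dilutions make them identical here.

The purification keeps only part of a varied population, which can mislead when that part is taken for the whole or compared with a differently chosen part. Apex selection by PGT145 can lower binding at VRC01's distant CD4 site even in native-looking trimers, probably by favouring particular glycans.

However, both instruments draw from one tube, and the question concerns only their agreement. The stoichiometry may well be lower than another column would give, but it will be equally so on both. Expect agreement within repeatability. Purify on PGT145 as planned, run the titrations, and compare the values directly.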